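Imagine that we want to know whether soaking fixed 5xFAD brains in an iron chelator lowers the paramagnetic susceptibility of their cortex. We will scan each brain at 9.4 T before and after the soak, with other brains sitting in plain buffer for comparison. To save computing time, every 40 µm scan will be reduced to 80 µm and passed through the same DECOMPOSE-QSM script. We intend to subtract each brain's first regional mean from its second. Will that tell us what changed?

You may have paused at the reduction to 80 µm, so let us recall when that causes trouble. In fixed amyloid-model mouse cortex at this field strength, downsampling and rerunning the pipeline raises the paramagnetic component, PCS, and lowers the magnitude of the diamagnetic one. If we analyzed the first scan with large voxels and the second with small ones, we could see PCS drop in a brain that had not changed at all.

Now look at what we are actually subtracting. Both numbers come from 80 µm voxels, produced in the same way and processed by the same script. They even come from the same brain. There is no difference in resolution to adjust for, and the ordinary paired analysis is right.

So we proceed as usual. First, we run phase unwrapping, background removal, inversion and decomposition on every scan, leaving the settings alone. Second, we outline the cortex and identify the same anatomical region in both sessions. Third, we exclude prominent vessels and artifacts, such as those around air bubbles, from both members of each pair. Fourth, we calculate mean PCS and mean diamagnetic magnitude, and take after minus before for each brain. Fifth, we compare those changes between the chelator and buffer groups, with the brain as our unit, and give a confidence interval. The buffer group tells us what soaking and repositioning do by themselves.

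If PCS falls further with the chelator, we report that the treatment lowered the measured paramagnetic component. We use that name because PCS is not specific to iron, and we state the voxel size in our methods as we always would.

We have no need for a series of extra resolutions or a correction factor to answer this question. Go ahead and subtract.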